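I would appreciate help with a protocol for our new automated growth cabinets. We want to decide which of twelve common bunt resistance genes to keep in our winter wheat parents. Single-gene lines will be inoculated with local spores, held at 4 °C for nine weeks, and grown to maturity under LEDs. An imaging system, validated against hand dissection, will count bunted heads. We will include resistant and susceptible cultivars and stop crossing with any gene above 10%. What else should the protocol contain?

The main addition is a field sowing from the same inoculum batch. Your imager can count perfectly and still deliver the wrong verdict for a farm crop. Following long, constant cold and greenhouse growth, several bunt genes exceed 10% although they stay within it outdoors against the same mixture. Resistant and susceptible cultivars give no sign of this, and breeding line scores still correlate well. Your cabinets are a different regime and might agree with the field, so find out during the first run.

1. Coat seed of all twelve lines and your checks with 0.75 g of spores per 100 g, then divide it between cabinets and field.

2. Sow the field portion locally in autumn, in two randomized blocks with about 140 plants per plot. Aim for similar numbers per line in the cabinets, even if that takes extra shelves.

3. Run the cabinets exactly as you intend to use them routinely, since that is the regime you are checking.

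4. In both settings, call a head diseased if even one spikelet is bunted. Calculate the percentage of diseased heads, and confirm heavy infection in the susceptible cultivar.

5. Make a twelve-row table with cabinet and field verdicts side by side, marking anything above 10% as a failure. Base decisions on those rows, because an overall correlation can hide the few disagreements that would cost you genes.

6. Use the cabinets from then on for genes with matching verdicts, and for rough ranking. Stop relying on genes that fail in the field.

7. For cabinet-only failures, I would provisionally trust the plots. Whether the indoor conditions weaken a gene or help a rare race to infect, your next move is the same. Keep that gene in the crossing block, combine it with other effective genes so that you are not counting on it to last alone, and sow it for a second field season.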